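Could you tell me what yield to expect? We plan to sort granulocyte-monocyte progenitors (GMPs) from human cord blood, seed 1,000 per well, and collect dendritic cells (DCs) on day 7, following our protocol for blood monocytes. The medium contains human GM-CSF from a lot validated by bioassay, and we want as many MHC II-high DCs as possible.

Most people would first question the cytokine, but your lot is validated. I would look at the date, which comes from cells with less developing to do. A borrowed timetable can make a postponed response look absent. In certain mutant mice, an implantation signal fails on the normal day yet works later, because the uterus becomes receptive late. Your progenitors may likewise be unready, so I suspect a small day-7 harvest that understates their capacity.

In mouse marrow cultured with GM-CSF, DCs from monocyte-dendritic cell progenitors peak by about day 7, but those from GMPs peak after the second week and are mainly CD32b-positive. Getting the most from mouse GMPs takes a three-week culture. Neither that timing nor the marker can be assumed for human cells, so run a pilot. Feed by half-changes every three to four days, count DCs in replicate wells on days 7, 14, 17 and 21, and schedule your harvest by the highest absolute number.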